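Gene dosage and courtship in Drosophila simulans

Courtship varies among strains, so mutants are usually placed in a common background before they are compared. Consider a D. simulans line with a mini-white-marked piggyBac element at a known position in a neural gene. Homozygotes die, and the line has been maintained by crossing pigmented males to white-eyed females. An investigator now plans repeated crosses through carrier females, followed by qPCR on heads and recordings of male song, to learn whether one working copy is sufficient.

Eye pigment shows that a marker is present without showing where it sits. Because male flies normally lack meiotic crossing over, transmission through males can keep two insertions together on a chromosome, much as a balancer does. Transmission through females lets them part. Each site gives its own level of pigment, and the desired insertion may prove the weaker. Selecting vivid eyes can therefore eliminate it, while combining all coloured flies yields a mixed population. Testing lethality offers no protection when both insertions kill homozygotes.

The essential precaution is to isolate and genotype every shade before discarding any. First, design a junction PCR using one primer inside piggyBac and another in the neighbouring gene sequence. Accompany it with an element-internal reaction and a genomic reaction that checks DNA quality. Include the starting line and recipient strain as references.

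Next, examine each generation, comparing animals of one age and sex. Whenever shades diverge, establish a line from each, including the faintest. Allow founders to reproduce before extracting their DNA. A junction product identifies the desired allele, whereas an internal product without it indicates another location. If no line has the junction, return to the starting stock. Since junction-positive animals may retain both elements, backcross until carriers yield a single pigmented class, and confirm the genotype once more.

Finally, compare transcript levels and song with those of wild-type siblings, retaining any second-insertion line as an extra control. Such a line need not have normal target expression and may exceed it. Conversely, a true heterozygote need not show a halving. By ΔΔCt = −log2(expression ratio), a fall of one quarter shifts the result by only about 0.4 cycles, making six or so biological replicates a sensible starting point.

Evidence for this problem is limited and establishes neither its frequency nor which shade is usually right. Insertions that lie close together or give similar colours must be excluded by mapping or copy-number measurement.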